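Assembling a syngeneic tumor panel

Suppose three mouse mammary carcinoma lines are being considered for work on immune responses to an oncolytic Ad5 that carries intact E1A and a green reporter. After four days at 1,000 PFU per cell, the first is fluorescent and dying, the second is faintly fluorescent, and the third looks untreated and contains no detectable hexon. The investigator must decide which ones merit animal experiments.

All three may qualify. Mouse cells can express E1A without detectable reporter, hexon or death, yet display more MHC I and CD80 and form treatable tumors. Let E1A decide. Blot for it 24 and 48 hours after doses of 0, 10, 100 and 1,000 PFU per cell, with an immediately washed sample to exclude carryover. Retain every line that makes it anew. Reject only those negative at the highest dose when a permissive human line is positive. How widely dark lines respond is unknown, so verify each in immunocompetent animals.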